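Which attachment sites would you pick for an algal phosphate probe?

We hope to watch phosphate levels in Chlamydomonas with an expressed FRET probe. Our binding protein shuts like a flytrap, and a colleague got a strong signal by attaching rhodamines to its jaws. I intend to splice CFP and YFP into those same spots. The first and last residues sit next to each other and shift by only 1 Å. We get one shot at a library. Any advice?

A FRET signal depends on the angle between fluorophores as well as the gap between them. Your 1 Å shift therefore does not rule out the ends, where closure may twist tightly attached fluorescent proteins. Meanwhile, the rhodamine result says little about whether the jaws can carry two barrels of about 27 kDa each and still shut.

I would leave the binder whole and make CFP–linker–binder–linker–YFP. Swap ordinary and circularly permuted versions into both slots, covering every combination so that you sample many orientations. Take whole spectra in phosphate-free buffer and again with excess phosphate. A real candidate shows a repeatable seesaw between the peaks, whichever way it tips.

Refine those candidates by setting each linker separately to three, five or seven residues. Look for a reversible donor lifetime shift, challenge the purified probe with competing anions alone and mixed with phosphate, and calibrate in the intended algal compartment.

Reorientation is an unproven explanation, and head-to-head evidence is sparse. Should your screen come up empty, surface loops away from the phosphate site are next.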